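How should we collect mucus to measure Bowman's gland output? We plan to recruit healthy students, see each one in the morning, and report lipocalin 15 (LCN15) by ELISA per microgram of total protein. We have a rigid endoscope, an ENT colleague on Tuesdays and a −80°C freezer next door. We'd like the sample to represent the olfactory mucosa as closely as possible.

Best answer: You want the secretion of one small tissue, but you will divide by all the protein in the tube. Whenever a result takes that form, anything collected from neighbouring surfaces enlarges the denominator, and even a well-aimed collector can return plenty of material with little from the intended source.

With an endoscope available, you will be tempted to put a sponge in the olfactory cleft. It gives abundant protein but a low LCN15 ratio, probably because olfactory mucosa lies in deep patches and the sponge mostly absorbs respiratory mucus. You would mistake that mixture for olfactory secretion and underestimate its LCN15 content.

Use a small head-down lavage. It is much more dilute, yet about ten times richer in LCN15 per unit protein, although the evidence so far is limited. Have each student kneel with their forehead on the floor, instill 1 mL of saline at 37°C into one nostril, and wait one minute. Catch the fluid as they stand, freeze it at once in liquid nitrogen, and store it at −80°C. Your ratio cancels the saline.

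To check origin, also collect respiratory mucus with a sponge left in the nostril for ten minutes. The lavage's LCN15-to-protein ratio should be tens of times higher. If it isn't, check posture first.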